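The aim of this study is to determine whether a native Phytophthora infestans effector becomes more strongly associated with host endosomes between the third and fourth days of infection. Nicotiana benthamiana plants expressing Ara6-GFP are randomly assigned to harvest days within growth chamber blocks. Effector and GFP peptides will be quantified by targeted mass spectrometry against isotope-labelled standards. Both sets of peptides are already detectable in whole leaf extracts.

The primary analysis will use anti-GFP captures from the 30,000 × g pellet, prepared without detergent after debris removal. Effectors co-purify mainly from this fraction, probably because it holds larger endosomes. Selecting 100,000 × g to match small vesicles risks missing most of the signal.

We will report total eluted effector and effector divided by captured bait, using equal tissue. Crude abundance will not guide selection, because it does not predict co-purification. Since the supporting evidence is limited, the subsequent 100,000 × g pellet will be captured separately and compared on both days.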